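A hurried analyst might take a raised chlorine reading to mean more chlorine. But where the signal is divided by the lead-containing ions used to detect it, phosphorus can be responsible. It removes those ions while sparing much of the signal, probably because the ions it creates remain reactive.

Cell screens can flatter in a similar way. Entry through one viral envelope protein is often expressed relative to a control protein thought to work everywhere. In certain cells the control falters, probably at its own entry step, and scores soar. Both surprises come from the bottom of the fraction.

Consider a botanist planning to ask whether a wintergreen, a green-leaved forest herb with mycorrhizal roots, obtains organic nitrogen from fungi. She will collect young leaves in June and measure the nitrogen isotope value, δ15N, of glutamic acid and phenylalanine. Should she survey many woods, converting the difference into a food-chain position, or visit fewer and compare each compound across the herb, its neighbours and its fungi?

The first option folds signal and benchmark into one figure, leaving changes in the benchmark invisible. Phenylalanine does the job of the lead ions or control protein, except that here the danger is a rise, which would make a fungus-fed herb seem self-sufficient.

In plants wholly dependent on fungi, the scant measurements place phenylalanine 11–20 parts per thousand above the fungus, with glutamic acid hardly altered. Their difference mimics an ordinary plant's. Evidence for green species is preliminary, so she should choose the second design, which checks the possibility.

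She needs replicate plots about two metres square, each supplying wintergreen, several fully self-feeding plants and, ideally, pure fungal tissue. Uptake would be supported if both compounds were clearly enriched over those neighbours, with phenylalanine the more enriched relative to the fungus.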